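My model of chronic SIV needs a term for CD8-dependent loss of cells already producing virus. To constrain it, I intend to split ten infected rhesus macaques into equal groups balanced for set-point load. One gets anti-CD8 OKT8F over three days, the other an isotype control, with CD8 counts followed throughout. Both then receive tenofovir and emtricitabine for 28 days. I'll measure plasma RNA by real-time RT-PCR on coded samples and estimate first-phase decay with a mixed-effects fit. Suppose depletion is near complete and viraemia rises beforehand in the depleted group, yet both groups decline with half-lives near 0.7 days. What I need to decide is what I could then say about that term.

I'll follow the RNA from infection to the fitted slope. The drugs block new reverse transcription, cells already past that step go on to produce virus, and virions clear much faster than those cells disappear. A 0.7-day half-life therefore means a loss rate of about 1.0 per day. The higher starting load after depletion shifts the intercept, while long-lived cells contribute mainly to the later tail, which I would keep out of the first-phase fit.

Could treatment itself switch off killing in the controls? Falling antigen does shrink CD8 responses, but to hide a large term, killing would have to collapse within the first day or two. Effectors persist longer than that, each remaining producer still displays antigen, and these drugs are not expected to disable cytotoxicity acutely. I don't think that explains the match.

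What gets left out? Cells killed before releasing virus never contribute plasma RNA, so that killing is invisible in the slope, as is steady suppression of output. Also, in a sequence of stages, the slowest sets the decline. For substantial killing of producers to hide there, the preproductive stage would have to set the one-per-day rate, with producers disappearing considerably faster in both groups. That is an assumption to check if my model has an explicit eclipse stage, but the matching slopes give no positive evidence for it.

In the standard model, I could say that CD8-dependent loss of producing cells is a small part of their total loss, and set the term near zero. I would bound it using the confidence interval for the control-minus-depleted decay rate. For example, an upper limit of 0.2 per day would cap it at roughly a fifth of total loss. The earlier rise in viraemia remains compatible with CD8 cells acting before production or non-lytically, or with depletion increasing activated targets.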